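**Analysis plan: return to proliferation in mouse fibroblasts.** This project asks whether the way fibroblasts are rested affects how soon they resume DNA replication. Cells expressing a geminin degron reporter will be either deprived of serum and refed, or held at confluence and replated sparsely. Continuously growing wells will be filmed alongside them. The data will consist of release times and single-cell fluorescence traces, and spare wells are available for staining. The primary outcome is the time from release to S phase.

We will first measure, separately for each condition, the delay between reporter onset and detectable DNA synthesis. Onset marks APC/C-Cdh1 inactivation. It roughly matches the start of replication in cycling cells, but precedes detectable EdU by about an hour in MCF10A epithelial cells released from mitogen starvation. If our two arms have unequal delays, comparing onsets alone would misstate the difference between them. The one-hour value is thinly supported and may not transfer to mouse fibroblasts or contact inhibition, so we will obtain our own.

1. **Onset.** We will estimate t0 by fitting F(t) = a + b·t + c·max(0, t − t0) where each trace begins its sustained climb. The detector will stay fixed across calibration and analysis, because changing it changes the delay.
2. **Labeling.** When many cells in a condition are entering S phase, its filmed calibration wells will receive EdU for 10–15 minutes and be fixed at once. Stained nuclei will be matched to their tracks.
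3. **Binning.** Cells will be grouped by time from onset to fixation in 20–30 minute bins, with a target of more than 50 cells each.
4. **Delay.** We will define d as the time at which median EdU rises and remains above that of reporter-low G1 cells.
5. **Outcome.** Entry time will equal t0 + d − release time, using that arm's d for the first cycle only.
6. **Checks.** We will confirm that d is near zero in growing wells and agrees across replicates. We will also view individual EdU values on a log scale to look for early starters hidden by the medians.

The outcome will be described as a population estimate of detectable synthesis, since cells vary and very slow replication may be missed. If calibration fails in either arm, we will compare the arms on time to APC/C-Cdh1 inactivation and label the result accordingly.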